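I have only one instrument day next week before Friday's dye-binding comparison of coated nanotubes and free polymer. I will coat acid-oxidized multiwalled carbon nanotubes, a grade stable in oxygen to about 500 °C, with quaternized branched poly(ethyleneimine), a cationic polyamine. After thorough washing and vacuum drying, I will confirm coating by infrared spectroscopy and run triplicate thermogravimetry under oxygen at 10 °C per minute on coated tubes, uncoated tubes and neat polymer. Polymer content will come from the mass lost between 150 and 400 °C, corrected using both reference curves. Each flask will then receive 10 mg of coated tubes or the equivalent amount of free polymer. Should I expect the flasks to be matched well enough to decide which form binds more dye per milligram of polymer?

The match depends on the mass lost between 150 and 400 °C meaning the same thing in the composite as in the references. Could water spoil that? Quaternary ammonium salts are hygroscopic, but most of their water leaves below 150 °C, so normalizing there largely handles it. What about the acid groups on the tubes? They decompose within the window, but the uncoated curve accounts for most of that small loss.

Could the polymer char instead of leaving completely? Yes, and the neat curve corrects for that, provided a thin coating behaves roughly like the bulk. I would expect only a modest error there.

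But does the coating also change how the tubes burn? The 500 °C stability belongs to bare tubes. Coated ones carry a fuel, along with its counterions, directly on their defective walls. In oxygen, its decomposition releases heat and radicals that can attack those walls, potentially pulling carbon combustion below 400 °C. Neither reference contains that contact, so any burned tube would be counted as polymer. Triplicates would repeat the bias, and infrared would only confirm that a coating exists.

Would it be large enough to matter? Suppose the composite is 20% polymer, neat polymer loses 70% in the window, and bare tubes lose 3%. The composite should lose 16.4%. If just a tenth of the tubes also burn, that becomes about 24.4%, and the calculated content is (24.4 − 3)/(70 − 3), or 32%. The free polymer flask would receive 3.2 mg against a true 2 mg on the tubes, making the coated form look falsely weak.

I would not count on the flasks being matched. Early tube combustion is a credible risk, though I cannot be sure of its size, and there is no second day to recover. Would an inert purge be enough? It would stop the burning, but char matters more without oxygen, and I would again be trusting the neat polymer to predict how a thin coating decomposes. Those curves would need independent validation before they could set a dose.

Is there something the polymer has that the tubes largely lack? It is rich in nitrogen, and combustion elemental analysis measures that regardless of which component burns first. The polymer fraction is the nitrogen gained on coating divided by the difference in nitrogen content between neat polymer and bare tubes. The bare tubes cover any nitrogen left by acid treatment, while the neat sample must be the same quaternized batch, because its counterions contribute mass.

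So spend the instrument day on CHN analysis of all three washed or purified, thoroughly dried materials, and dose Friday's flasks from that balance. Check that the nitrogen gain clearly exceeds the scatter between replicates. If it does, I am fairly confident that the flasks will be matched well enough.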